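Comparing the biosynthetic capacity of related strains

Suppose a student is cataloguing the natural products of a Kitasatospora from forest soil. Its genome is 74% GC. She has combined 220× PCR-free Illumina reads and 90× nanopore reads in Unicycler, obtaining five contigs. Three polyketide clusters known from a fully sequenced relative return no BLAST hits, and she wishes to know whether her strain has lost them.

Assemble the long reads independently before declaring any cluster lost. Unicycler and hybrid SPAdes start with a short-read graph and use long reads chiefly to find paths through it. At extreme GC, whole clusters may never enter that graph, and BLAST cannot find what was left out. Deep coverage, PCR-free preparation and a low contig count are no guarantee. Above 70% GC, more than a tenth of a genome can go missing.

1. Run a long-read assembler such as Canu. Repeat with subsets of reads to see whether size and contiguity have stabilised. High-GC genomes may need around 70×, whereas 30× may serve for others.
2. Polish with short reads, for example in Pilon, because indels can both hide clusters and create false calls. This adds little with R10.4 reads at about 40× or more. Regions without uniquely mapped short reads stay uncorrected, so treat their frameshifts cautiously.
3. Align the result to the hybrid. Discount duplicated contig ends and contaminants, then calculate size excess as (long-read length − hybrid length) / hybrid length. Additional regions with normal long-read depth but scant short-read depth point to library bias.
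4. Annotate both assemblies, since either may miss a call. Pair clusters by nucleotide alignment, which tolerates frameshifts. Mark split clusters and those at contig ends before counting.
5. Map raw long reads to the relative. Coverage across a cluster indicates presence. A lack of cluster-specific coverage supports absence, especially if reads connect the flanks.
6. Use "absent" only when the long-read assembly and raw reads concur. Otherwise write "not detected in this assembly" and state the method.

This advice rests on few genomes and older nanopore chemistry, and laboratories report mixed results. Hybrids can be almost complete at 30–68% GC and may recover small plasmids that long-read assemblies miss. Steps 3–5 reveal what applies to a particular strain.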